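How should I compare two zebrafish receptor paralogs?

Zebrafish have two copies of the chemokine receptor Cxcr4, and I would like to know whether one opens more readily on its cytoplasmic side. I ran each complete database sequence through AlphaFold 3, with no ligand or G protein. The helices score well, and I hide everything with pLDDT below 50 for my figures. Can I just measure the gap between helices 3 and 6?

Best answer: First unhide those residues. AlphaFold 3 can put the disordered C-terminal tail into the cavity where G protein binds, and the helices may open around it as though a partner were present. A difference between your paralogs could therefore come from where their tails landed. Hiding or deleting the tail leaves those helices where they were.

Count the models with tail residues in the cavity. Then cut both input sequences just after helix 8, guided by related structures and the drop in pLDDT, and predict again. Check that helix 8 still folds and that a slightly different cut gives similar results.

Use 20 seeds with five models each per paralog. Plot the Cα distances 3.50 to 6.36 and 5.58 to 8.47, in generic numbering, as a two-dimensional histogram, marking active and inactive structures of related receptors. Opening that vanishes on truncation implicates the tail, while opening that remains could still be training bias.

Compare the paralogs using the truncated sets, and treat any difference as a hypothesis for a signaling assay.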